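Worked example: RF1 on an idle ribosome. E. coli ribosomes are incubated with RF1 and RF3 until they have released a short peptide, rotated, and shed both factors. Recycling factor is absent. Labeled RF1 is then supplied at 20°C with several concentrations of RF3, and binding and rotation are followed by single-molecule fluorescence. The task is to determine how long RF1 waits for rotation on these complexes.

The standard treatment averages the intervals from binding to rotation. It fails when rebinding intervals stand in for a first termination, which includes an RF3-independent activation of about 30 s at 20°C that adding peptide release time cannot supply. These ribosomes, however, have already terminated and rotated, and rebinding is itself the subject. No correction applies.

Average the intervals at each concentration and fit τ = (K + [RF3]) / (k0·K + k3·[RF3]). Here K is the RF3 dissociation constant, and k0 and k3 are the rotation rates without and with bound RF3.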